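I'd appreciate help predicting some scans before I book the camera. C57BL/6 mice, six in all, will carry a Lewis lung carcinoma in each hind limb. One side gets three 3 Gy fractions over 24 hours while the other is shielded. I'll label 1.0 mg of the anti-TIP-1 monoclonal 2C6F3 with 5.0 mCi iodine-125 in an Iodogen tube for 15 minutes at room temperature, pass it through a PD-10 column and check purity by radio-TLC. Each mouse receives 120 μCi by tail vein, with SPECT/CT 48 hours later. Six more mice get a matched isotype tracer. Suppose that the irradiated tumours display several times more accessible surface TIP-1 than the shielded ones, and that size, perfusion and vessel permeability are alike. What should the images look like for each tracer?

The first consideration is whether the antibody survives labelling. Iodogen can oxidise methionine or tryptophan, and iodination can modify a binding-site tyrosine. However, 5 mCi of carrier-free iodine-125 is roughly 2.3 nmol, against 6.7 nmol of IgG, giving at most about one iodine per three antibodies, spread over many tyrosines. Fifteen minutes with this mild, surface-bound oxidant is unlikely to inactivate most of the tracer, as would be needed to erase the contrast. Radio-TLC does not measure binding, so a quick antigen-binding check is reasonable.

The second consideration is background. Each mouse receives roughly 25 to 40 μg of IgG, some of which will still be circulating or passively retained in tumours at 48 hours. With equal size, perfusion and permeability, this adds similarly to both sides, reducing the ratio without reversing it. Loss of iodine after antibody catabolism may also dim the signal, but is unlikely to remove a severalfold difference in target.

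The 2C6F3 images should therefore show a clearly brighter irradiated tumour and weaker uptake in the shielded one, probably with a smaller ratio than the underlying TIP-1 difference. The isotype images should show low, roughly equal uptake in both tumours. Both tracers should show residual heart and liver blood-pool activity, with free iodide appearing in the thyroid unless blocked, and possibly in the stomach and bladder. Asymmetry with 2C6F3 alone would support radiation-induced TIP-1 binding, and the 48-hour booking is sensible.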